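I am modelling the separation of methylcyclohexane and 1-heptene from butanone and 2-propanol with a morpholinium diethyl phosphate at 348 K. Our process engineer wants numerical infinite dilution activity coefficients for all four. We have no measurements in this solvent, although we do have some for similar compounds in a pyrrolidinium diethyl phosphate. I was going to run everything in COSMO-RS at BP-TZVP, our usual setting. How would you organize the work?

Your list mixes hydrocarbons with polar solutes, and with this anion they favour different levels. Expect BP-TZVP to put the hydrocarbons too low and the alcohol around threefold too high, which would understate your selectivity. Upgrading everything to BP-TZVPD-FINE should help the ketone and alcohol, but it can inflate cycloalkanes and alkenes about fivefold and alkanes tenfold.

My provisional choice is therefore BP-SVP-AM1 for the two hydrocarbons and FINE for the others. Despite being cheapest, BP-SVP-AM1 tends to be closest for hydrocarbons, while remaining low. Other groups have had mixed outcomes, so let your pyrrolidinium data decide.

Predict those measurements at all three levels, generating ions and solutes to match each parametrization. With separate ions, divide γ∞ by two unless your program already does. For each family, calculate the mean of ln(predicted/measured) to see the bias, and select the level with the lowest root mean square. Avoid choosing by percentage error, which flatters underestimates.

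Apply those choices to the morpholinium liquid, and ask your engineer to test the design against a twofold error.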